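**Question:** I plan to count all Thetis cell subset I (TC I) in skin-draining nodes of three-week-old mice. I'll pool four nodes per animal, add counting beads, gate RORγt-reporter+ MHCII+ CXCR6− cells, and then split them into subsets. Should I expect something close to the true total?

**Best answer:** Every cell must pass one test before you identify it, so real members lacking that trait vanish unexamined. Genome assemblers meet this when they demand end-to-end overlaps and reject correct gap-filling fragments whose tips come from another copy of a repeat.

Your test is the reporter, and I suspect you'll count low. TC I make very little RORγt. In two-week-old mesenteric nodes, 40–50% show no signal, and fate mapping misses most of those. The fraction in your nodes is unknown.

Drop the RORγt requirement and count live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells. Since your site and age differ, first sort and sequence the reporter-negative ones to check that they are TC I.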